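Dear colleague,

Nitrite measurements are meant to track how much benzene a nitrate-breathing community has eaten. In dilute cultures, however, nitrite appears while the benzene is untouched, probably because other members eat the vitamins first. Early degradation is overstated.

Likewise, subtracting urine from fluid drunk is meant to measure an athlete's rehydration. Concentrated milk drinks can increase stool water, which that sum treats as retained. Both figures are swollen by a contribution nobody intended to count.

This brings me to your project.

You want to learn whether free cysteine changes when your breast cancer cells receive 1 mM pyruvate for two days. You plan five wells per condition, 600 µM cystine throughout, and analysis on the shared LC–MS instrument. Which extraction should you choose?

You might reach for N-ethylmaleimide (NEM), but its product also counts more than you intend. By trapping free cysteine, it pulls more from a reversible adduct with pyruvate. This is your stray nitrite, and like the stool water it grows with the treatment. You could miss a real fall.

Gentle NEM extraction still gives free plus bound cysteine, so leave NEM out. Wash twice with ice-cold saline and scrape into 500 µL of 80% methanol per six-well-plate well. Unlike benzene, your target needs stand-ins: measure 1DC and 3GC, its irreversible conjugates with triose phosphates, formed before harvest. Check that those precursors haven't moved, then report fold changes using labelled standards.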